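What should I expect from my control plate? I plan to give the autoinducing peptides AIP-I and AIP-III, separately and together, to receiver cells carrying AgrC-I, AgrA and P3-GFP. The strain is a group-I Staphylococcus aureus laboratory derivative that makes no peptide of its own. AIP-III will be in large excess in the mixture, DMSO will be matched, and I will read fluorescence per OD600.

With any engineered receiver, I first ask whether the receptor has changed species, because a ligand's effect does not always survive the move. In Bacillus subtilis, for example, AIP-III alone activates AgrC-I to about 70% of the cognate response, although it is natively an inhibitor. The mechanism is unknown, but that discrepancy arises with the receptor outside its own cell.

Your receiver is S. aureus, the very species in which the inhibition is established, so the textbook prediction applies. AIP-I should raise fluorescence well above vehicle. AIP-III alone should stay near vehicle, since there is no activating peptide for it to block. The mixture should fall well below AIP-I alone. Run the plate as planned, and read that decrease as inhibition.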